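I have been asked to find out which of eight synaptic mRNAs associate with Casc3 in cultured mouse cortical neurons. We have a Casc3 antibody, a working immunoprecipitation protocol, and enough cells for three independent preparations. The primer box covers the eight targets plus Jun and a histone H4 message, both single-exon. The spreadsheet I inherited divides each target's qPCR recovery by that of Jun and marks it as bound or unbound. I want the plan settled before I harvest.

That spreadsheet assumes Jun carries no Casc3, and I have no grounds for that. Splicing deposits the exon junction complex, yet in human cells Casc3 and eIF4A3 crosslink to single-exon RNAs above control levels, though more weakly than to multi-exon RNAs. If Jun were threefold above true background, I would understate every target about threefold, and a target with real threefold enrichment would be marked unbound.

So each amplicon needs its own background, measured in a control immunoprecipitation (IP).

1. I will divide each lysate into input, Casc3 IP, and an IP with an equal amount of matched IgG.
2. I will run all ten amplicons on all three fractions. Jun and H4 become possible weak binders, with no-RT controls because their primers also amplify genomic DNA.
3. I will calculate percent input as 100 × f × 2^(Cq_input − Cq_IP), where f is input volume divided by lysate volume per IP.
4. Enrichment will be Casc3 percent input over IgG percent input for the same amplicon. I will report both recoveries and analyze log ratios across the preparations.
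5. Where IgG falls below the quantification limit, I will substitute that limit and call the enrichment a lower bound. I will compare targets by percent input, since tiny denominators make ratios erratic.
6. I will repeat the IP after confirmed Casc3 knockdown, normalizing each condition to its own input. Real signal should drop, which checks for cross-reactivity that IgG cannot reveal.

Human crosslinking does not tell me how large the bias is in mouse neurons. Findings also vary between labs, and some intronless messages look negative in qualitative assays, so Jun may be fine. I will accept it as a negative only if it sits near IgG and is unmoved by knockdown. Meanwhile, I am relabeling the old ratio column "preference for spliced RNA."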